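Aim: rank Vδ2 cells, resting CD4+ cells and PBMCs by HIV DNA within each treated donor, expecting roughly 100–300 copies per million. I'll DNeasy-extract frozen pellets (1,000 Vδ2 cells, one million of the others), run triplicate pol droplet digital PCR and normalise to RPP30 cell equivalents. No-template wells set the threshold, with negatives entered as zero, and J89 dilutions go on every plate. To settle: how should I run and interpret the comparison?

Suppose we finish with clean blanks, linear J89 dilutions and a wrong ranking. Working backwards, we reach something neither control checks: whether the Vδ2 pellet contained any HIV DNA.

At 100–300 copies per million, 1,000 cells hold 0.1–0.3 copies on average. Poisson sampling leaves roughly 74–90% of pellets empty, before extraction losses. Triplicates only divide that same extract, and RPP30 corrects the denominator without restoring missing targets. Our million-cell pellets hold 100–300 copies, so they should be measurable.

Now suppose we see one positive droplet. That becomes at least 1,000 copies per million, putting Vδ2 cells on top. Could it be false? Occasional stray droplets can escape a few blanks, and here they would rival the real signal. Even with perfect specificity, though, identical true frequencies would give us mostly zeros and occasional apparent enrichment.

So we can compare resting CD4+ cells with PBMCs, but we cannot rank Vδ2 cells at this input. We should report copies, cells actually assayed and Poisson intervals, replacing zeros with upper limits: none in 1,000 cells means below roughly 3,000 per million at 95% confidence. For ranking, we need roughly 100,000–300,000 Vδ2 cell equivalents assayed per donor, giving about 30 copies, plus matched HIV-negative DNA to measure background.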